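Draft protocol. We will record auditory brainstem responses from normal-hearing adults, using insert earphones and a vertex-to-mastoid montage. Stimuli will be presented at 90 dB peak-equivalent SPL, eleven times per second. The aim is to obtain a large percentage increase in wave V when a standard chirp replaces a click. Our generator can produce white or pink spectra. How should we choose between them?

Comments. The plan assigns each input a delay suited to one destination, at an intensity where inputs reach several. In such an arrangement, lining up the destinations can separate inputs that used to arrive together at any one of them.

Here, loud low frequencies excite the cochlear base as well as the apex. A click delivers them alongside the base's own frequencies, whereas a chirp sends them early. Choosing pink because dispersion is greatest at low frequencies would therefore sacrifice benefit.

The chirp shrinks basal contributions, probably through this staggering. Pink deepens the loss without improving the percentage gain at the apex, so even wave V benefits less. The evidence is limited, so confirm it as follows.

1. Choose white, and match click and chirp in magnitude spectrum and energy.
2. Record both in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz.
3. Subtract successive responses, align click and chirp within each band, and integrate absolute amplitude over about 5–9 ms.
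4. Calculate 100 × (chirp − click)/click, expecting roughly 40% in the lowest band and slight losses higher up.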